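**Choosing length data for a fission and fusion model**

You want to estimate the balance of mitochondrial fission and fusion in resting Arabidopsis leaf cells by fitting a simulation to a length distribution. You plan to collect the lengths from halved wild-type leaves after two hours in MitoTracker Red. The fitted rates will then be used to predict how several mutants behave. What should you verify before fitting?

The usual approach is to stain several batches, confirm that their distributions overlap, and fit the pooled data. Overlap cannot reveal a bias that all batches share. Mitochondria measure longer than in unstained reporter leaves when halved Arabidopsis leaves spend 2 to 2.5 hours, dark and unagitated, in a nominal 300 µM dye with 0.01% Tween20. A model fitted to such lengths would absorb the excess as too much fusion or too little fission, and pass the error into its predictions.

**Preferred fix**

1. Obtain wild type expressing a mitochondrial reporter, such as SHMT-roGFP2.
2. Cut one leaf and mount it without dye or soaking.
3. Complete mounting and imaging in under four minutes, then repeat across plants.
4. Fit the model to these lengths.
5. Cross or transform the reporter into each mutant used to test the predictions.

This works whether the dye or the soak is to blame, a question that remains open.

**If you must use dye**

A nanomolar dose does not excuse you from checking, because it leaves the soak in place.

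1. Assign matched reporter plants to three groups: freshly mounted, stained by your protocol, and soaked identically without dye.
2. Code the images and measure blind. Use the dye channel for the stained group and the reporter channel for the other two.
3. Decide what length error would materially change your fitted rates. Require the stained and fresh groups to agree closely enough to exclude it. Agreement between the two soaked groups does not count, as both may be lengthened.
4. If soaking alone adds length, try a shorter or aerated soak. If only staining does, try less dye.
5. Repeat the comparison after any adjustment.

Admit stained lengths to the model only once the protocol passes. Until then, fit fresh reporter data.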